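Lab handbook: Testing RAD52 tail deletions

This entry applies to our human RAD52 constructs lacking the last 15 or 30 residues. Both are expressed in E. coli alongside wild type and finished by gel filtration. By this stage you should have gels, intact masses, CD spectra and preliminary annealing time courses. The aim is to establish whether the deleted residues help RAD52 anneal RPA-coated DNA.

1. Run every preparation on Resource S (25 mM HEPES pH 7.0, reductant, 0.2–0.6 M NaCl). Open rings elute before closed rings, whereas gels, intact mass and CD cannot distinguish them. Tail deletions can favor closed rings, whose roughly tenfold weaker ssDNA binding and lack of RPA stimulation mimic a lost function.
2. Identify peaks by electron microscopy class averages, because deletions shift elution. Findings vary between laboratories, and you may have only closed rings.
3. If both forms occur, fit two Gaussians with heights A and widths σ. Report the open fraction, A₁σ₁/(A₁σ₁ + A₂σ₂), as its own phenotype.
4. To separate them, pause the gradient at the first peak for five column volumes, then continue. Gel-filter each pool.
5. Compare open with open at equal ring concentrations, counting ten subunits each. This matters most, since only a surviving defect suggests a role beyond ring opening.
6. Assay with and without RPA in magnesium buffer, using 70-mers because 40-mers show no stimulation. Start with 0.3 nM strands and RPA. Titrate from below one ring per strand, since excess inhibits.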